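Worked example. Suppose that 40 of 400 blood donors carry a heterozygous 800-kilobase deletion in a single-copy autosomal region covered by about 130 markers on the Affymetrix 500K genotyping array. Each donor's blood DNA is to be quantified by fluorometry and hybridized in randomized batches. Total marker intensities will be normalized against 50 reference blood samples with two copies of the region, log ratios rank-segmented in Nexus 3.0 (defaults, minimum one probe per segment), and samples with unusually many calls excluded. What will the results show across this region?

Your carriers have one copy where the references have two, so the ideal log2 ratio is −1. Background and cross-hybridization compress that on these arrays, and a rough expectation is −0.3 to −0.5 across the deleted markers.

The main question is whether hybridization noise or segmentation could create or conceal that shift. With a per-marker standard deviation of roughly 0.2 to 0.3, individual probes are unreliable, and your one-probe minimum will permit some short false calls around the genome. Averaging 130 markers, however, gives a standard error of roughly 0.02 to 0.03. Even if correlation between neighbours doubled that, the deletion would remain well separated from normal. GC-related waves can extend over this distance, but in acceptable samples they are usually around 0.1 or less, several times too small to imitate it. Fluorometric quantification and exclusion of samples with excessive calls further limit that problem.

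A deletion carried by 10% of donors could also shift the baseline if the reference included carriers, but your 50 references have two copies here. Nor should the exclusion step preferentially remove carriers, since the deletion adds only one or a few calls.

You should therefore see a clear single-copy loss of about 800 kilobases in essentially all carriers who pass quality control, or about 40 of 400 before exclusions, with the other donors centred near zero. Boundaries should generally fall within a few markers of the true ends, with average marker spacing of about 6 kilobases. An occasional carrier may have the loss split into adjacent segments, and an occasional non-carrier may show a tiny spurious gain or loss, but neither will obscure the shared deletion at about 10% frequency. Carriers should also show an almost complete absence of heterozygous genotype calls across the interval.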